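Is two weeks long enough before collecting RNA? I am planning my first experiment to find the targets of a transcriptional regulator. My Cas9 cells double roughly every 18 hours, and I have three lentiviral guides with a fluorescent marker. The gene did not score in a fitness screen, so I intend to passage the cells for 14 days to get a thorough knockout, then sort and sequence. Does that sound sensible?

Best answer: Collect on day 4 instead. For an essential gene I would say day 2. Guides take about a day to be expressed, and then the old protein has to decay. After that, waiting can cost you targets, because a response that is obvious at days 3–5 may be gone within the first week.

Fluorescence only tells you that a cell carries the guide. Cells with intact or in-frame alleles can take over, and true knockouts may adapt. A fitness screen can miss both.

Labs disagree about how often this happens, so test it by sampling days 2, 3, 4, 5 and 7. Follow protein loss or frameshifts, plus the fluorescent fraction normalised to Cas9-free cells. Settle on the first day when your guides give correlated changes that repeat independently.

Expect small effects in a mixed population. Take eight replicates of a few hundred cells, match non-targeting and safe-locus cutting controls to each day, and accept FDR below 0.1 with absolute log2 fold change above 0.2. A blank result from day 14 alone would leave your question unanswered.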